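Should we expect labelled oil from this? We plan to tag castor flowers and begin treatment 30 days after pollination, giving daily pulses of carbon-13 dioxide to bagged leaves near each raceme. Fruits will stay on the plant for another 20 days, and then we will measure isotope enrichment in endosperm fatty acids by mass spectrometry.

Best answer: Treating young seeds and collecting them weeks later can cost you the harvest when the treatment injures them, possibly because dividing tissue recovers poorly. Castor endosperm injected with Agrobacterium at 20–30 days nearly always aborts within 20 days. That is why injections wait until about 40 days, when oil synthesis is fastest, and still lose 50–60% of fruits.

Those losses require an injection, though. Your label enters through leaves and reaches the seeds as sugar in the phloem, so nothing pierces or floods the endosperm. Expect enriched fatty acids, since your pulses span the main period of oil synthesis. Start at 30 days as planned, with your ordinary number of replicates.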